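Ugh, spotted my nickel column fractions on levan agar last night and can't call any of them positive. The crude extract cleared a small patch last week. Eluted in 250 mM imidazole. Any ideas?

My bet is that there was too little activity to clear the plate overnight, given that even the crude extract only cleared a small patch. Look again against black for spots or rings cloudier than the background. If yours is an endo-levanase on high-molecular-weight levan, partial digestion can turn the agar turbid, so count those as candidate positives. Compare with a spot of elution buffer, and confirm by TLC of melted plugs, looking for oligosaccharides absent from distant agar. Keep the plate incubating and run a tube assay today.

Mix 10 µL of sample with 90 µL of 0.5% levan in 100 mM phosphate at pH 6, incubate for an hour at 30 to 37°C, and measure reducing sugar with DNS. Test crude, flow-through, wash and eluates, each with a time zero blank, and run them on SDS-PAGE too.

- If the eluate is active, the purification worked and you can pool on that result.
- If there is a band but little activity, suspect the imidazole, salt or pH, since many levanases prefer about pH 6. Desalt into assay buffer and retest. Adding 1 mM EDTA to one aliquot checks for inhibition by leached nickel.
- If activity is in the flow-through or wash, reload at pH 8 with 5 to 10 mM imidazole. Move the tag if it still won't bind.
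- If everything is weak, check the pellet for insoluble protein, then try inducing overnight at 18°C and purifying from fresh, cold lysate.

If you only have plates, desalt and concentrate the fractions tenfold, load 50 µL into wells and allow 48 hours, recording both cloudy and clear zones. Include crude diluted equally in elution buffer and assay buffer to reveal any inhibition.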